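Dear student,

A cellulose chemist would reasonably suppose that any polymer left after thorough washing is attached to the cellulose. But crosslinked polymer can form separate particles, which become enclosed when the cellulose precipitates. No wash dissolves them, and the infrared spectrum counts them as grafted.

People who ferment digested foods with stool bacteria face something similar. Acids from the digest can persist through dialysis, though nobody knows why, and get recorded as bacterial products because the water control lacks them. Both groups measure everything present and name it after one source. Now to your plan.

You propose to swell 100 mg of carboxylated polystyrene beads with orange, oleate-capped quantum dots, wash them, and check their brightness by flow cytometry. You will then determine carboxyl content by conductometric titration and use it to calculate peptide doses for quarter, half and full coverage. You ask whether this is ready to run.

Your doses rest on treating a bulk response as a count of one kind of site. Anything else that responds makes such a count too large, however carefully it is repeated. Couplable carboxyls are your true graft, and oleate, which apparently titrates too, comes in with the dots much as acid comes in with the food. All three doses might exceed the real capacity, and you could wrongly decide that coverage doesn't matter.

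Unlike those cases, yours can't be mended by filtering or subtracting, because useful sites are lost as well. The dots stay at the surface, probably bound to its carboxyls, and can leave just a third of the original capacity while the titrated figure grows.

So add one measurement on the loaded beads before you start. Activate 5 mg with EDC/sulfo-NHS in MES at pH 5 for an hour, and couple the reporter N-APPA overnight at pH 8, checking that a higher dose binds no more. Wash, cleave with 4 mM TCEP for 45 minutes, and read the pooled supernatants at 343 nm. Use that capacity as the ceiling, and find your three peptide doses with a separate input series.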